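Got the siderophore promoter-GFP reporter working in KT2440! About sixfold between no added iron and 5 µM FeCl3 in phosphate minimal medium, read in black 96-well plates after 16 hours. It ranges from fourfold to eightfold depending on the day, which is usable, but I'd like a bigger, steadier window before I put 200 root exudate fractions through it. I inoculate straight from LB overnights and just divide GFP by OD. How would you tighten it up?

I'd start with the iron-replete control. In phosphate medium, 5 µM FeCl3 partly precipitates and may not keep the promoter off for 16 hours, and small changes in that denominator move your ratio a lot. Keep 10 mM FeCl3 in 10 mM HCl, premix with a tenfold excess of citrate on the day, and test 5, 20 and 50 µM iron, matching citrate across wells. Alongside, try 2 and 5 µM FeSO4 without citrate, dissolved and filtered just before use, since ferrous iron may repress your reporter at doses where ferric chloride doesn't. Take the steadier source, at the lowest dose that gives full repression. If your existing data show that the induced signal varies more, background iron is likelier, so use plasticware and one batch of medium, and try 50 to 200 µM bipyridyl if induction stays weak.

Next, replace the LB overnight, which brings along both dissolved and stored iron. Preculture in minimal medium with a fixed, just-repressing iron dose so that GFP starts low, wash twice, and inoculate at OD 0.02.

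Subtract medium blanks from both readings before dividing, then subtract the GFP/OD of a promoterless strain grown in the same conditions. Pyoverdine can bleed into the GFP channel, so excite near 485 nm if your variant allows. Run one time course in clear-bottomed plates and choose a period when the ratio is steady and both cultures are still growing, which may be well before 16 hours. Fill the outer wells with water to limit evaporation.

Before using any fractions, run half a plate of each control on three days. A Z′ above 0.5 means you're ready, even if the window is still sixfold. During the screen, put six to eight of each control on every plate and express results as a percentage of that plate's window.

Exudates can fluoresce, feed the cells, and supply or bind iron, so include cell-free fraction blanks and a solvent control, and flag large OD changes. Retest hits with excess iron and against a constitutive GFP strain to separate iron effects from general changes in expression.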